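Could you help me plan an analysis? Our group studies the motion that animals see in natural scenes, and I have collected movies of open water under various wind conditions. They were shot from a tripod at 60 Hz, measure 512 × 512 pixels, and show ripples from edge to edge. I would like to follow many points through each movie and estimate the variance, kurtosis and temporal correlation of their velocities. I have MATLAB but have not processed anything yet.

The usual first move is to run a Kanade-Lucas-Tomasi tracker at its defaults, perhaps shrinking the window because water deforms. Yet the default 31 × 31 window with three pyramid levels can already send points leaping across the image. Small patches probably latch onto the wrong ripple, and coarse levels let them do so from far away. That would distort all three of your quantities, raising variance and kurtosis while lowering correlation. I suggest this plan instead.

First, and above all, give `vision.PointTracker` a `BlockSize` of `[129 129]` and set `NumPyramidLevels` to 1. It will run more slowly, but each match will rest on many ripples and stay close to home.

Second, set `MaxBidirectionalError` to 8. Ripples seldom retrace exactly, and the quarter-pixel standard for solid objects can leave you with only a minority of your trajectories.

Third, detect minimum-eigenvalue features at each interval's midpoint and track them 32 frames forward and 32 backward. This retains more fleeting features. Use many midpoints to build up enough complete tracks.

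Fourth, form v(t) = x(t+1) − x(t) and subtract the mean of all trajectories in that movie. Removing each trajectory's own mean would manufacture negative correlation at long lags.

Fifth, check a short excerpt before processing everything, since these values have only qualitative support from a few movies. At windows of 31, 65 and 129 pixels, play the tracks over the footage, search for isolated velocity spikes, and note what fraction survives. Choose a smaller window only if false leaps stay as rare, and add a level only if the tracker falls behind real motion. Synthetic footage can help, but rigid textures cannot prove accuracy on water.

Finally, state that you measured image motion, which can differ from water velocity. Mention that large windows average out fine movement, overlapping windows give dependent estimates, and selecting successful tracks tends to bias variance and kurtosis downward.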